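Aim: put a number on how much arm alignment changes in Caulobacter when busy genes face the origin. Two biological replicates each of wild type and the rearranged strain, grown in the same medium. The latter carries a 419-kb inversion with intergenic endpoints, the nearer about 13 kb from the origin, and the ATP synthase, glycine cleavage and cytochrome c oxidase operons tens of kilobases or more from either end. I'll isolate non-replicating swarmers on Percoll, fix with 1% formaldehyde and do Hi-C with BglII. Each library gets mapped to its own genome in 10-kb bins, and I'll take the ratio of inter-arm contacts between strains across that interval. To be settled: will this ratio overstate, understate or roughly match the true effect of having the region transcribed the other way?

Suppose our replicates agree but our number is wrong. What could we have missed? The inversion might have silenced the busy operons, leaving us measuring lost transcription. But the endpoints are intergenic and tens of kilobases away, so the operons keep their promoters and local regulation. With one chromosome per swarmer, their dosage is also unchanged. Substantial silencing is unlikely.

We might instead have moved the SMC loading site. However, the main parS cluster lies roughly 8 to 10 kb from the origin, so a breakpoint at 13 kb should leave it in place. Mapping each strain to its own genome then keeps the arm coordinates honest.

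Lastly, the Percoll step could let the structure relax before fixation, which both replicates would share. To erase the difference, SMC would have to keep realigning hundreds of kilobases while transcription was stopped. In a cold preparation both motors slow greatly, so we expect little remodelling provided that we fix promptly and avoid a warm wait in buffer.

We should therefore expect the ratio to roughly match the true effect of reversing the region's transcription in swarmers. We would compare balanced contacts at matched distances from parS, and attribute the result to the whole segment, since all its genes were reversed.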